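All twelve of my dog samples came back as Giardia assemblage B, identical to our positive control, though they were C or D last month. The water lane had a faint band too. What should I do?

This is almost certainly contamination from your positive control or its amplicons, so withhold all twelve results.

- Discard opened water, primers and master mix. Clean benches, racks and pipettes with fresh 10% bleach, then rinse.
- Repeat with filter tips, the extraction blank and several water controls, setting up away from PCR products. Add a dilute positive last, and take particular care over any nested transfer.
- If the waters still amplify, borrow another lab's bench, pipettes and reagents.
- If the waters are clean but the extraction blank amplifies or B persists, re-extract from faeces with fresh reagents.

Once the blanks are clean, resequence the positives and review everything since your last clean run. Consider switching to an assemblage E control, which is rare in dogs and makes carryover obvious.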